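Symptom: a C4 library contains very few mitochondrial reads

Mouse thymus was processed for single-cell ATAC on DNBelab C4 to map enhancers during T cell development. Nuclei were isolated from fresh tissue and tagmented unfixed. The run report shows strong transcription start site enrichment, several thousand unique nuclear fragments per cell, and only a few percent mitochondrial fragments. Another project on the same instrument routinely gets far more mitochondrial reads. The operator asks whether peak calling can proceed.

Marking this run as failed would throw away a good library. A low mitochondrial share signals trouble when whole cells have been fixed to retain mitochondrial DNA for genotyping. In that setting, formaldehyde performs poorly on C4, possibly through crosslinks that hamper PCR, and the remedy is to fix with cold absolute methanol.

This sample consisted of unfixed nuclei. No fixative was present to form crosslinks, and isolating nuclei removes most mitochondria by design. The low share is therefore expected, and it leaves more reads for the enhancers of interest. Another project's share is no benchmark unless its cells and preparation match.

Proceed with the standard analysis. Remove duplicates and mitochondrial fragments, filter barcodes by unique nuclear fragments and transcription start site enrichment, and exclude likely doublets. Then cluster the cells and call peaks within each cluster. Keep the same nuclei preparation for later samples. Revisit it only if the project comes to need mitochondrial genotypes, which would call for a new preparation from whole cells.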